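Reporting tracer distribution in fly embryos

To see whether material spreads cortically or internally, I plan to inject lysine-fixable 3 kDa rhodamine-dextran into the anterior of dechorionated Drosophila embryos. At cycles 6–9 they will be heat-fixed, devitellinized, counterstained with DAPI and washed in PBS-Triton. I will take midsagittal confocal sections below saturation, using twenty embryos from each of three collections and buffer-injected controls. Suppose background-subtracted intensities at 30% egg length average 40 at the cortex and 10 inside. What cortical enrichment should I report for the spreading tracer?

You should not report a cortical enrichment for the spreading tracer from these embryos. The ratio is 40/10, or fourfold, but it describes only the fluorescence left after processing.

Lysine-fixable dextran is anchored when an aldehyde crosslinks its amines to surrounding proteins. Heat fixation coagulates proteins without making those links, so a 3 kDa dextran remains soluble. Once the embryos are devitellinized and washed in Triton, most of it will diffuse out, and the remainder may have moved or stuck preferentially to certain structures. Your ratio could therefore reflect better retention in cortical cytoplasm than in the yolky interior. Buffer-injected controls correct for autofluorescence but cannot reveal this loss, and more embryos would simply reproduce it.

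Image live embryos at defined times after injection, which is the most direct test because this small tracer spreads substantially within minutes. Compare them with embryos in which the tracer has fully equilibrated, to account for yolk exclusion and signal loss with depth. If you need fixed specimens, use formaldehyde and check the pattern against the live images.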